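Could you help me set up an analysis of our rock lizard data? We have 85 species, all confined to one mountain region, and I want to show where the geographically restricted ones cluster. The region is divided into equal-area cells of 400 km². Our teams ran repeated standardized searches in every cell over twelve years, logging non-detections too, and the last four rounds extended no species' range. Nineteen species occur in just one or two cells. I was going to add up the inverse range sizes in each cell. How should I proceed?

Your proposed calculation suits these data.

The thing to establish first is why those nineteen ranges are small. In a poorly collected group, a tiny range is often just a circle drawn around the only specimen. Inverse area then exaggerates rarity wherever someone happened to collect, and the weights need a large constant added to the denominator. Your teams searched every cell repeatedly, recorded where species were not found, and reached a point where more work stopped extending the ranges. Those small ranges are established by survey, so use plain 1/A.

1. Reconcile species names across the twelve years, and build a table with one row per cell and one column per species. Score a confirmed presence as 1, however many animals were seen.

2. Calculate each species' range area, A, as its number of occupied cells times 400 km². Since none occurs outside the region, no range is cut short by the study boundary.

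3. Give each species the weight 1/A. A lizard confined to one cell will contribute fifty times as much there as one occupying fifty cells, which is the contrast you want to show.

4. Add the weights of the species present in each cell. As an arithmetic check, the sum of all cell scores multiplied by 400 should equal 85, since each species contributes one unit across its range.

5. Define centers using a cutoff chosen beforehand, such as the highest-scoring 10% of the region's area.

6. Present the map beside a simple species count, and list the lizards that contribute most to each center. Readers can then distinguish places with many species from places with a few very restricted ones.

If a lone summit cell stands out, keep it. With your coverage, it marks a place holding lizards that live almost nowhere else.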